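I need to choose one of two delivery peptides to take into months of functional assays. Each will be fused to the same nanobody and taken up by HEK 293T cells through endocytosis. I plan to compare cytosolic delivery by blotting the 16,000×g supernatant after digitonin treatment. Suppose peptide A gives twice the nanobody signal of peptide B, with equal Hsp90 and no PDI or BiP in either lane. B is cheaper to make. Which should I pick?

Those bands cannot settle the choice. Small membranes can remain in that supernatant with endocytosed cargo inside, unseen by PDI or BiP. Each signal is a ceiling on free nanobody extracted, and A's lead could be enclosed material.

Clear both extracts at 100,000×g for 30 minutes at 4°C. Blot supernatants and pellets at equal cell equivalents, including ERGIC-53 as a membrane marker. Check that the final supernatants retain Hsp90 without ERGIC-53, PDI or BiP. Choose the peptide that leaves more nanobody in the cleared supernatant, and take B if they tie.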